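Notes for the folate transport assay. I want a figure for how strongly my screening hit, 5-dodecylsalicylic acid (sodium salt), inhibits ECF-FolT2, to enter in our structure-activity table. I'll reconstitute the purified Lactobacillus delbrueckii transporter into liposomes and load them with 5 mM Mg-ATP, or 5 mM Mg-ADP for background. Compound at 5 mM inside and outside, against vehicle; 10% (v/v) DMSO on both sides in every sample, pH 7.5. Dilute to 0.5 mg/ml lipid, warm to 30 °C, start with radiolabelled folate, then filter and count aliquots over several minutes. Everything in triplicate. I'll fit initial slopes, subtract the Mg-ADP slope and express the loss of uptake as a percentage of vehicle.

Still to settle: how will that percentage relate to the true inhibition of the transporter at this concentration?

What I'm counting is folate retained inside vesicles, so I need both a working transporter and a sealed membrane. My compound has a twelve-carbon tail on an anionic head group, which makes it look very much like a detergent. Is there enough to matter? Taking roughly 750 g/mol for phospholipid, 0.5 mg/ml is about 0.7 mM, so I'd have around seven compound molecules per lipid. That tail should drive it strongly into the bilayer, and even if only a tenth went in, it would make up some 40% of the membrane's molecules. I'd expect leakage and quite possibly solubilisation. Mg-ATP would escape, as would transported folate, and dissolved vesicles would pass through the filter.

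Would my controls reveal this? The vehicle accounts only for DMSO. The Mg-ADP vesicles don't accumulate folate anyway, so they have little signal to lose. Damaged Mg-ATP vesicles would simply fall towards that background, just as though the transporter were blocked. Initial slopes won't rescue me, because the damage can happen before I add folate.

I also wonder about magnesium chelation by the salicylate group. However, ATP binds magnesium much more tightly than salicylate does at pH 7.5, where the phenol stays protonated. Any loss of Mg-ATP should be minor beside the membrane effect.

So I expect the percentage to overstate true inhibition, probably approaching 100% even if the compound barely affects ECF-FolT2 itself. It may be a real inhibitor, but I can't enter this figure in the table. I'll first measure calcein or preloaded folate retention at the same lipid and DMSO concentrations, titrating up from low micromolar compound. Then I'll run a dose response only where the vesicles stay sealed, with an unrelated reconstituted transporter as a counterscreen, and report inhibition from that range.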